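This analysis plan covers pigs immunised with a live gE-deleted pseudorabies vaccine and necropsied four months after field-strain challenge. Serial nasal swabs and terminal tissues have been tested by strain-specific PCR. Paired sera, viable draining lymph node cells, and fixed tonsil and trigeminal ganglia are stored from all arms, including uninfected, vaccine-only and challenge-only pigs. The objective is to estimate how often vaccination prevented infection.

A briefly infected pig may be PCR-negative whenever sampled. We will therefore use gE, which only the challenge strain makes, as a marker of earlier infection.

Alongside standard gE serology, every pig's node cells will be stimulated with overlapping gE peptides, excluding any region the vaccine retains. The net response will be the percentage of cytokine-positive T cells with peptide minus that with medium. Vaccine-only pigs will set the cutoff. Tissues will be stained for gE and scored blind against all three control arms. Negative staining will not overrule a T cell response, because memory can persist after protein disappears.

Pigs with confirmed challenge-virus shedding will count as overtly infected. Those with only reproducible gE responses, staining or trace challenge DNA will be listed separately as probable controlled or cleared infections. Valid negatives throughout will be reported as no evidence of infection, and incomplete negatives as indeterminate.

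The cellular and staining assays have unknown accuracy here, so control results will accompany them. Neither establishes active replication or sterilising immunity.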